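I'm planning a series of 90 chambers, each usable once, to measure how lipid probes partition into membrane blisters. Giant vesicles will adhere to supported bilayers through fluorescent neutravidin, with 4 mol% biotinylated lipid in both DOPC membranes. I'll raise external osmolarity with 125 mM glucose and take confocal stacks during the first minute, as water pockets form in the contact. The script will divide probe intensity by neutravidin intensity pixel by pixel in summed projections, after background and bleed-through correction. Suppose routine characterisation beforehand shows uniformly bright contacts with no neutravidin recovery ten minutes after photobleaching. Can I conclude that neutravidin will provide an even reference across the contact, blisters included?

Your characterisation would show that neutravidin is evenly distributed and does not diffuse appreciably in a resting contact. At 4 mol% biotinylated lipid there are enough anchors to pack the protein densely, so the lack of recovery could simply reflect crowding. Those anchors still sit in fluid DOPC, and a layer that does not mix thermally can nevertheless move or tear under force.

Adding 125 mM glucose supplies an initial osmotic difference of about 0.3 MPa. The pressure in a pocket will be much lower, but wherever a blister forms it has evidently been enough to part the membranes. Neutravidin spans only about 5 nm, so it cannot go on bridging an optically visible pocket. Each bridge must either be pushed aside, release a biotin or pull a lipid out. The first would deplete the blister and probably enrich its rim. The others would leave protein on the floor or roof, where it is no longer confined by bridging and may diffuse micrometres within your minute. Coverage might stay roughly even, but photobleaching an intact contact cannot establish that.

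Summing the stack recovers protein that has only moved vertically, and your corrections handle background and bleed-through. Neither restores protein that has moved sideways. If neutravidin in a blister halves, an evenly distributed probe appears twofold enriched, while a bright rim appears to exclude it. A sloping roof also adds membrane per pixel without necessarily adding neutravidin. These errors coincide with the structures you want to measure, so 90 chambers would reproduce them without averaging them away.

So no, there is a substantial risk that this reference would create apparent partitioning. Use a spectrally distinct, uniformly mixing lipid dye in the same membrane as the probe as your denominator. Before committing the series, put two or three chambers through the actual glucose shock with a second uniformly mixing lipid as the probe, and confirm that the ratio stays flat across blisters, rims and adhered membrane.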